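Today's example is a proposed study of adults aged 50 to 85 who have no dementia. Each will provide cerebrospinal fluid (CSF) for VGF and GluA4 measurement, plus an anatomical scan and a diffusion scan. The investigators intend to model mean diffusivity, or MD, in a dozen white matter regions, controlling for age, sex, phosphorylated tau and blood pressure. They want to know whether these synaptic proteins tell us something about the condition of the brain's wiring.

They can expect lower protein to go with higher MD. They can also expect those associations to weaken, and most to lose significance, if they include ventricular volume. GluA4 in medial temporal and cerebellar peduncle white matter is the exception that persists. This pattern is known from cross-sectional tensor data in mostly White, highly educated adults, so elsewhere you should check for it.

Notice that ordinary care gives no warning. Keep only voxels with fractional anisotropy above 0.25, and the associations still appear. Control for tau or vascular risk, and they barely change. You have to put the ventricles in the model.

First, measure total ventricular volume and intracranial volume on the anatomical scan. Second, regress ventricular volume on intracranial volume and keep the standardized residual, V, which expresses how large the ventricles are for that head. Third, fit each protein and region with your usual covariates, and again with V, on the same participants. Fourth, report both coefficients with confidence intervals. When the unadjusted association is clear, also report 1 − (coefficient with V / coefficient without V), the fraction lost.

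Now read the pair. Does the adjusted interval exclude zero? Then an association remains beyond ventricular size, although you have not excluded contamination by CSF outside the ventricles. Has the coefficient shrunk, with zero inside the interval? Then you cannot separate the association from ventricular enlargement. Has it stayed about the same, with zero inside the interval? Then your estimate is imprecise.

You will want to know which model is correct. If big ventricles dilute proteins and inflate measured MD, adjustment removes an artifact. If neurodegeneration drives all three, adjustment removes true signal. Neither has been established, and comparing the fits won't distinguish them. Give your readers both.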